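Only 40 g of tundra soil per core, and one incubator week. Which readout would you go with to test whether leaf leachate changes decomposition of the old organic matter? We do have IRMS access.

I'd add ¹³C-labelled leachate and measure the amount and δ¹³C of the respired CO₂. That separates leachate carbon from soil carbon, and the difference in soil-derived CO₂ from a water control is your carbon priming effect. Total CO₂ can't separate them, and a week's change in soil carbon is too small to detect. Pair it with ¹⁵N pool dilution, because microbes may respire the leachate while still breaking down organic matter for nitrogen, though that's uncertain in tundra.

- Split each core into paired water and leachate jars of about 8 g fresh soil, plus four 5 g portions for ¹⁵N, keeping the rest for moisture and carbon content. If you only need carbon loss, skip ¹⁵N and duplicate the jars. Aim for at least five cores, as these are your replicates.
- Let the jars settle for about a week in a cold room or fridge beforehand, so the handling flush doesn't use up your incubator time.
- Leach uniformly labelled leaves overnight in the cold, then filter. About 1 to 2 atom% excess ¹³C is plenty, but check what your IRMS lab accepts.
- Add around 0.2 to 0.5 mg carbon per gram of dry soil, more for peat, and give controls the same volume of water.
- Incubate at 5 to 10 °C in roughly 120 mL bottles. Sample on days 0, 1, 2, 4 and 7, flushing with CO₂-free air between intervals. Trial a spare bottle first to confirm you get enough CO₂ to measure.
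- Include empty blanks and leachate on inoculated sterile sand, which gives the isotope signature of respired leachate for your two-source mixing model.
- Give the 5 g portions water or leachate plus 99 atom% ¹⁵NH₄Cl at 3 mg N per kg. Extract in 1 M KCl immediately and at 24 hours for ammonium and its ¹⁵N, piloting for detectability. If gross mineralisation rises while soil-derived CO₂ falls, report both without concluding that decomposition slowed.

The main limit is that soil-derived carbon isn't necessarily old. Early extra CO₂ or ammonium can come from microbial biomass turnover, so report the first two days separately. Using deeper soil with the roots picked out strengthens the case, but showing age directly needs ¹⁴C on trapped CO₂ by AMS, usually up to 1 mg carbon per sample.

If you can't get labelled leaves, spike ordinary leachate with ¹³C glucose only as a rough guide, because unlabelled leachate carbon will count as soil carbon. Labelled leachate from a bought crop plant is the better fallback. Natural abundance won't separate tundra leaves from their soil reliably.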